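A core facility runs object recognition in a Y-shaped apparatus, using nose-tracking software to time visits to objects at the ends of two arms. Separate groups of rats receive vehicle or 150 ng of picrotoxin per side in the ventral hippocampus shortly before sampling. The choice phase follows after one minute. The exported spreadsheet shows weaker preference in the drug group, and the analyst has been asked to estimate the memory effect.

A tracker records where a nose goes, whatever the reason. Its index, D = (novel − familiar)/(novel + familiar), therefore depends on earlier exposure and present condition as well as memory.

It follows that a group difference isolates memory only if the other two match. Here they may not. Although called subconvulsive, this dose can reduce sampling and cause seizure-related signs in most rats without aversive stress, as can 100 ng.

Measure condition first, by scoring the footage for wet dog shakes, twitching, wild running, clonus and falls. Nonconvulsive seizures require electrophysiology. Exclude convulsing rats and those exploring under 5 seconds in either phase, but report every rat's signs. Then compare sampling and locomotion between groups. Finally, compare D and plot it against signs and sampling. Unless the deficit persists without both confounds, report impaired novelty preference and name them.

Test hippocampal involvement with muscimol, because dorsal silencing can matter even at one minute. Results are inconsistent across laboratories, so pilot doses in this apparatus.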